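How can something increase while its readout falls? In silk and tissue-matrix gels, crosslinks fluoresce, but so does the matrix. Its glow drops after peroxidase and peroxide are added, possibly through oxidation, making crosslinking look weak or even negative.

Bacteria in brown wood hydrolysate do something comparable. They lighten the liquid, probably by degrading its components, and the lost colour cancels their turbidity. An uninoculated blank misses this. Both readings include a background that changes with time.

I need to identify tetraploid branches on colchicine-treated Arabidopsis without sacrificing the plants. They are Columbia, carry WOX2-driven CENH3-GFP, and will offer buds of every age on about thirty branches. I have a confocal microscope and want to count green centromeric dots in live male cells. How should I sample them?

My channel will also collect whatever the sample emits, and bud age is my time axis. The counterpart of matrix glow or medium colour is a green autofluorescent dot, which can occur in meiocytes, tetrads and young microspores until the mid-uninucleate stage. It would pose as a centromere before WOX2 labelling begins, making both ploidies look alike.

Since this background disappears, I can avoid it instead of subtracting it. Other labs report mixed results, so I will check its timing in nontransgenic buds at identical settings. Then I will count whole-nucleus stacks of late uninucleate spores, labelled but still decondensed, taking at least 100 per branch. Tetraploid branches should peak at ten dots and diploid ones at five.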